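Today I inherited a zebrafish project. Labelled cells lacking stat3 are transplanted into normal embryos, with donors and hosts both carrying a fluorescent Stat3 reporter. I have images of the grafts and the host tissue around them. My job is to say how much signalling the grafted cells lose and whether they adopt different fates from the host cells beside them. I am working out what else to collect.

I should compare graft and host separately with matching positions in embryos given normal grafts, and stain for ligand transcripts before trusting adjacent cells as a baseline.

My reason comes from the fly wing disc. There, JAK/STAT keeps its ligand Unpaired in check, so anterior loss of Stat92E or Domeless increases ligand output. The posterior, still able to respond, overshoots normal activity and can acquire a different fate. If my grafts do likewise, a graft-to-host ratio will overstate the loss, and a fate difference could originate in the host.

I have no evidence yet that fish tissue does this. I will look for increased expression of candidate cytokines inside the grafts and elevated reporter around them.

If I find both, the biggest improvement will be changing how I inhibit. In flies, a receptor missing its cytoplasmic portion holds on to ligand and blocks signalling without similarly stimulating nearby cells. I would express a corresponding receptor in normal donors, measure its possibly weaker block, and check that host reporter levels and fates match the controls.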